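Dear student,

The red line on a rapid test strip can grow fainter when you add more gold-labelled antibody. If detection and capture use the same antibody, the detector reaches the target first and probably covers the sites needed for capture, so the target flows past.

Something comparable happens with the drug transporter OCT1. A second substrate, added outside cells to speed export of the first, can slow it instead. It possibly builds up inside and obstructs the transporter there, and uptake constants don't predict the effect.

In each case, two users appear to need the same sites, and the mixture disappoints expectations formed from its ingredients.

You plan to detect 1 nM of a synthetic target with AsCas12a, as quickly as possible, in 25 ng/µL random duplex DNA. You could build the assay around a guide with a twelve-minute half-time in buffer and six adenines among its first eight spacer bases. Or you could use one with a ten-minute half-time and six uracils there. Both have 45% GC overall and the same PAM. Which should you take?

Your buffer timings also leave out a competitor. The enzyme is your contested site, and decoys bearing a PAM and a seed match occupy it while the target waits. On a strip you could reduce the competing antibody, but your background comes with the sample. As with the transporter, you must measure the actual combination.

Equal expected decoy counts might persuade you that the second guide will keep its lead. Yet slowdowns differ severalfold between guides, for reasons still unproven. Purine-rich, low-GC seeds generally lose least, and pyrimidine-rich seeds, above all uracil-rich ones, lose most. That could easily erase two minutes.

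I would start with the first guide. Since the rule has exceptions, run both in triplicate with and without background, subtract no-target controls, and commit to whichever reaches half its plateau sooner with background present.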